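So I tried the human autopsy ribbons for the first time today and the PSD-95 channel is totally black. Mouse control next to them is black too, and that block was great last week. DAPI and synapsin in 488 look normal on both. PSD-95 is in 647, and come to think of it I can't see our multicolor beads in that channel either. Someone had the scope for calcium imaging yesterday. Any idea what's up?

My best bet is that the microscope's far-red light path was changed for yesterday's calcium imaging. The beads don't depend on your staining, so losing them too points to the scope, and your ribbons may well be fine.

Put the beads back on, focus in 488, switch to 647 and check these in order:

- A filter or dichroic may have been swapped. Check that the Cy5 cube and emission filter are physically where the software expects them. Look for an image splitter or an extra green filter in front of the camera, or a selector sending far-red light to another port.
- The software may have loaded a different configuration. Reload yours and compare the light source, filter positions and exposure with the metadata from last week's good images.
- The red laser or LED may be off, disconnected or set to zero. Check its switch, shutter and interlock, then restart the controller and software.

The quickest way to narrow it down on a widefield scope is to hold white paper at the sample position with 647 selected. No red light means a source or excitation problem, while red light points to the emission side. With lasers, use a power meter instead. Judge the beads on the camera, since 647 emission is barely visible by eye.

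Message yesterday's user too, as they may know exactly what they moved. If the source won't light, call whoever maintains the scope. Meanwhile, keep the coverslips mounted and dark at 4 °C, and try another microscope within a few days.

Once the beads are back, image the mouse control at last week's settings, then the human ribbons. Only revisit the staining if the mouse stays black, starting with the secondary. If only the human tissue is weak, try a longer exposure and check its postmortem interval and fixation, as well as your PSD-95 clone. K28/43 can label mouse well yet give almost no specific signal in resin-embedded autopsy cortex, possibly because its epitope changes after death. If that's yours, test K28/77 (or K28/74 or K28/37) on a spare human ribbon, looking for puncta beside synapsin. A saved bead image at fixed settings makes a handy check before each session.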